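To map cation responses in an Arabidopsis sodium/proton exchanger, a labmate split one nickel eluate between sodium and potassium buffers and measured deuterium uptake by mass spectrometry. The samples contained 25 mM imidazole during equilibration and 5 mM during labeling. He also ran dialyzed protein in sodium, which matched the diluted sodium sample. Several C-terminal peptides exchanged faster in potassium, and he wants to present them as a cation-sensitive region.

The usual practice is to check an additive in the reference buffer and assume that it subtracts out everywhere, but this misses anything it does only to the other state. His control clears imidazole in sodium alone. The serotonin transporter would pass the same check, although imidazole can increase its exchange in potassium. Whether a plant exchanger behaves similarly has to be measured.

The essential missing sample is imidazole-free protein in potassium. He should dialyze one preparation into each salt with unchanged detergent and lipids, verify ligand binding, and divide each portion. One half gets imidazole back at the original equilibration and labeling concentrations, with pH matched.

At every peptide and time point, he should calculate the potassium-minus-sodium difference with imidazole, then subtract the same difference without it. This bias has standard error √Σ(s²/n) over the four conditions, where s is the standard deviation of n replicates. An increase that disappears on removal and returns on add-back depends on imidazole. Whatever persists beyond replicate error can be presented as cation sensitivity.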